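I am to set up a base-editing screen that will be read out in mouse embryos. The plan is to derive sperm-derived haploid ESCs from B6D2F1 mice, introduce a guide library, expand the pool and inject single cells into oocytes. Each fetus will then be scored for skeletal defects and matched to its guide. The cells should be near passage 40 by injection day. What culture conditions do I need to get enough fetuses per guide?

My default would be serum medium with a2i/LIF from start to finish, but these cells gradually lose H19 and IG-DMR methylation in it. Fewer embryos would develop, and I might blame my guides for imprinting defects. I can't simply begin in N2B27, because those outgrowths form but cannot be passaged.

So I need two media in succession, both on feeders and both containing 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Zona-free blastocysts go into DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. After one or two passages, the cells move for good to serum-free N2B27, meaning DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. This keeps both regions methylated to about passage 60, which covers my schedule.

I'll sort regularly for haploids, bisulfite-sequence both regions early and freeze a stock. Retests will come about every ten passages and after editing. The library goes in only after the cells are settled in N2B27.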